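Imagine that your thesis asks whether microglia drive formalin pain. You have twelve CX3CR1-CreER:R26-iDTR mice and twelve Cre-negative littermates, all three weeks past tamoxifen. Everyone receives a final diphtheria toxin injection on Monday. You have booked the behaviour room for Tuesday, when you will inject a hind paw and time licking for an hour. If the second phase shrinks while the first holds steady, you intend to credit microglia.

Those licking scores arise from a pathway running through the dorsal root ganglia, whose macrophages can also promote pain. Despite your three-week wait, the toxin kills them too, so Tuesday would probably confound the two losses. Book Thursday, day 3, when ganglion macrophage numbers are back and spinal microglia remain largely missing. Evidence for that window is thin, so stain your tested animals, using Iba1 for cord and ganglia and F4/80 for paw skin. Only the cord should be depleted. A spared first phase cannot establish selectivity, since macrophage depletion can give the same pattern.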